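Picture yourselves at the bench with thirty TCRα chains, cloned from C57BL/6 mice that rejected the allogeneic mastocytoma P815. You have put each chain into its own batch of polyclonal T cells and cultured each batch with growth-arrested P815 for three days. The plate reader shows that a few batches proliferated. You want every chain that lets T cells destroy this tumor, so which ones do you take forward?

You cannot choose yet. T cells can kill a tumor without measurably dividing in response to it, perhaps for lack of costimulation, so that plate could hide about half your killers. Screen all thirty in parallel against DBA/2 splenocytes, which share P815's MHC haplotype, using C57BL/6 splenocytes as the control. Advance anything positive on either tumor or spleen. Then let killing decide: keep chains that kill P815 better than control T cells do and spare a syngeneic tumor. That "half" rests on thin evidence, so compare both screens with killing yourselves, including some double negatives.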